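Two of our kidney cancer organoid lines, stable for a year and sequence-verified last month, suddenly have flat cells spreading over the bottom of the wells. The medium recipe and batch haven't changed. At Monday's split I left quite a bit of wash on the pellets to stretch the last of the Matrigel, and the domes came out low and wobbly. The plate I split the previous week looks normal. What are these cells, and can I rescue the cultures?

They're almost certainly your own tumour cells growing as a monolayer. The leftover wash diluted the Matrigel, letting fragments sink and attach, and they should be rescuable.

Collect the remaining organoids in cold medium. If you need the flat cells too, lift them with TrypLE for about five minutes at 37°C and embed them separately. Spin at 300 g for five minutes, remove all the wash, and resuspend in at least 70% Matrigel. Set 20 to 30 µL domes on a prewarmed plate, inverted for 20 minutes, then feed with 10 µM Y-27632 for two to three days.

Expect organoids within a week or so, and keep the older plate as backup. If Matrigel is still short, make fewer domes or freeze the surplus.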